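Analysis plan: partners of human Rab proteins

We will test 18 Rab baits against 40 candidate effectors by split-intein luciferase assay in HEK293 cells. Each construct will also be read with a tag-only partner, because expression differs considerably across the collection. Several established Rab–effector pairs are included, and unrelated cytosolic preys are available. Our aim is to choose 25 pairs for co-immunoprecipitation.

Alongside the candidates, we will measure 80 presumed non-interacting pairs, made with unrelated preys and spanning the candidates' range of B × P, the product of bait and prey tag-only signals. These negatives alone will be used to fit log S = α + β·log(B × P), where S is pair signal. Candidates will be ranked by log S − α − β·log(B × P), highest first. We will estimate β because background can grow much less than proportionally with B × P, in which case simple division buries well-expressed interactors.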